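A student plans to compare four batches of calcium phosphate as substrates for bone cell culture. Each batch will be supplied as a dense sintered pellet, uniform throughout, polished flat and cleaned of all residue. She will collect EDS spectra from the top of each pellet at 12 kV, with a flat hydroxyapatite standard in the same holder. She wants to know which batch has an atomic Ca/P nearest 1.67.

**1. When can a spectrum taken from above mislead someone choosing by Ca/P?**

It can do so with calcium phosphate coatings anodized onto titanium. These can read several tenths higher from above than in polished cross-section, enough to get a mostly hydroxyapatite coating rejected, so they are ranked on sections. Whether the gap reflects a blending of depths or calcium-rich residue that polishing removes is unsettled.

**2. Does that concern apply to these pellets?**

No. They have the same composition at every depth, and their faces are already polished and clean. Neither proposed cause has anything to act on, and cutting a pellet would only expose another surface like the first.

**3. How should she make the comparison?**

She should measure the standard, recalibrating if it reads far from 1.67, and then measure several areas on each pellet. For each area, she divides atomic percent calcium by atomic percent phosphorus. Naming the phase would take X-ray diffraction, but her question concerns the ratio. She should leave the pellets whole and choose the batch whose mean is nearest 1.67, treating differences within scatter as ties.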